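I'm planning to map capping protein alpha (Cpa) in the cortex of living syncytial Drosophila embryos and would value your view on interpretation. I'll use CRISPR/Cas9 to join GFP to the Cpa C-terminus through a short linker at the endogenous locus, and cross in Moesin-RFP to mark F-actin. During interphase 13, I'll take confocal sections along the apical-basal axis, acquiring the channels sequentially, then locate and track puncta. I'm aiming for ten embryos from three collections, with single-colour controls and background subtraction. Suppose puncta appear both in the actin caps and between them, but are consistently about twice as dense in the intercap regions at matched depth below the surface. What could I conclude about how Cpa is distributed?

Capping protein is an alpha-beta heterodimer that binds actin barbed ends. Tagging the endogenous locus keeps Cpa under its normal regulation, so overexpression is unlikely to create the pattern. Free molecules contribute a diffuse signal, while confocal puncta represent local clusters of many molecules. Moesin-RFP independently outlines the caps, and sequential acquisition with single-colour controls deals with bleed-through.

The feature I would weigh is the tag's position, because the alpha subunit's C-terminal region contributes to actin binding. A linked GFP could weaken that interaction. However, the same fusion is present in both regions, and weaker binding would mainly move signal from puncta into the diffuse pool. To create your result, the tag would have to redirect Cpa selectively between the caps, and there is no particular reason to expect that. Cpa is also essential, so seriously impaired function should become apparent as you establish the homozygous stock and observe its caps.

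You could conclude that, during interphase 13, Cpa-GFP forms puncta in both cortical domains, with about twice the density in the intercap regions. Its distribution is therefore biased towards the intercaps, and it does not simply follow the bulk F-actin concentrated in the caps. Matching depth makes unequal optical attenuation an unlikely explanation, and consistency across three collections supports a reproducible pattern.

Calculate the intercap-to-cap density ratio for each embryo, normalising counts to the area or volume sampled, and report the mean and confidence interval with the ten embryos as replicates. Plot density against depth to show the apical-basal distribution. The twofold figure describes the number of puncta per unit of cortex, with their brightness reported separately. The pattern is consistent with more clusters of capped barbed ends between the caps, and your tracks will show whether those puncta arise there or move in.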